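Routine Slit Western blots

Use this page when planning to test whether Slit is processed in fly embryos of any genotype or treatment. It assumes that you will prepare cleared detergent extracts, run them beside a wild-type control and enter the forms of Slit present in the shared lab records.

1. Probe duplicate lanes with anti-Slit-N (1:50,000) and anti-Slit-C C555.6D (1:100). This matters most, because in some embryo extracts cleavage seldom leaves a visible C-terminal band.
2. Image the 40 and 80 kDa regions. Slit-C's size and visibility vary between laboratories, so learn its behaviour from your wild-type lane.
3. Check any 80 kDa band against amontillado mutants. The true fragment all but disappears in them.
4. Add a positive control if both fragments are absent, since detection may have failed.
5. If only Slit-N accompanies the intact protein, blot hot-SDS-extracted pellet and medium from dissociated embryos. A cleared lysate may miss material in these fractions. Keep collecting any that shows Slit-C.
6. If both are negative, try collagenase on washed, dissociated cells beside a no-enzyme sample. Treat soluble full-length Slit in the same two ways, and distrust a band that the enzyme also generates there.
7. Record the outcome without estimating a percentage, which these bands do not provide. When Slit-N is the sole fragment, enter "cleaved; Slit-C not detected under these conditions".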